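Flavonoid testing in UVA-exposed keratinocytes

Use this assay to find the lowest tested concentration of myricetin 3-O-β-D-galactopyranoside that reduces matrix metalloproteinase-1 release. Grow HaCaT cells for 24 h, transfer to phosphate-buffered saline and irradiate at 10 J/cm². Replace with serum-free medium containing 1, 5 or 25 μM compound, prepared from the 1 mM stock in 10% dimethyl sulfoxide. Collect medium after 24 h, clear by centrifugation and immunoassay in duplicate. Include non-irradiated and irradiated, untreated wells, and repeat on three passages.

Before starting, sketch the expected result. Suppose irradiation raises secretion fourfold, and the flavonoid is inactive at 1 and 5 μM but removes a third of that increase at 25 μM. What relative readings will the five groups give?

Set the non-irradiated reading to 1. Irradiation raises it to 4, an increase of 3, and removing a third of that increase leaves 3.

Could the solvent cause this fall by killing cells? The highest dose is a 40-fold dilution of the stock, giving 0.25% dimethyl sulfoxide, and the lower doses contain 0.05% and 0.01%. HaCaT cells generally tolerate these levels well for 24 h, so solvent toxicity is very unlikely to remove a quarter of the signal.

Expect relative readings of **1 for non-irradiated cells, 4 for irradiated untreated cells, 4 at 1 μM, 4 at 5 μM and 3 at 25 μM**, making 25 μM the lowest effective concentration tested.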